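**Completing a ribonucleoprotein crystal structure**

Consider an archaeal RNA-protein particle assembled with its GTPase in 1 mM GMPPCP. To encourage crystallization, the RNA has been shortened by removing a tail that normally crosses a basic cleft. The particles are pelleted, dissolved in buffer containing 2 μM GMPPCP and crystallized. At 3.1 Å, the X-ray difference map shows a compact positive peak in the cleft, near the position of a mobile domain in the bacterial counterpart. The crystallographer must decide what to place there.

Peaks of this kind arise wherever the crystal contains ordered matter that the model lacks, and that matter can come from any stage of preparation. A cleft deprived of its RNA still offers stacking partners and positive charge. A nucleotide that binds there during assembly may persist through pelleting and a nominal 500-fold dilution. Consulting only the final recipe and a related structure overlooks this source, so the added nucleotide should be tested before the mobile domain.

Begin with an inventory of all reagents at their highest concentrations, including precipitants and cryoprotectants. The dissolved pellet contains approximately C = C_buffer + f × C_assembly, where f is the share of its volume that came from the assembly mixture. Even 1% would raise 2 μM to 12 μM. An occupancy calculated from an assumed dissociation constant cannot exclude the ligand.

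Next, identify the sites that the construct leaves bare, and compare the peak with an ordered nucleotide elsewhere. A triphosphate nucleotide weighs roughly 0.5 kDa, against roughly 8 kDa for a small domain, which should display secondary structure. Domain-sized or chain-connected density calls for protein or RNA first.

For an isolated peak of nucleotide size, fit GMPPCP whether or not the GTPase pocket is filled. The base should stack, and the phosphates should meet basic side chains or magnesium. Compare other additives and ions, using omit maps and refinement with the free reflections held out. Consider the bacterial domain only after confirming that the domain itself is conserved.

Then inspect related crystals at equal resolution, expecting the peak only where nucleotide was supplied and the cleft is open. Such retention is poorly documented, so test it by growing crystals with the reagent omitted or substituted.

Finally, report a sound fit as consistent with GMPPCP, probably acquired during assembly at 1 mM, and infer no function. An ambiguous peak remains unmodeled.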